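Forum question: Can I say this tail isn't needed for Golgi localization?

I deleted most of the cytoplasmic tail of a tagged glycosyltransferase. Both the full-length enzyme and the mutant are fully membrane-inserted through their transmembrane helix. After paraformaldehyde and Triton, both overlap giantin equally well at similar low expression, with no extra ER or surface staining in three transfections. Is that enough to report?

Best answer: Yes. Fixed images can mislead when a protein cycles between cytosol and membranes. Washing out its soluble pool can make feeble targeting look normal, even beside dispersed mutants, and processing can also strip real binding. Reports vary, so for such proteins you would check the Golgi's share of total fluorescence live.

Both of your constructs are membrane-inserted, however, and have no soluble pool to lose. Report your giantin colocalization across the three transfections, and conclude that the deleted residues are unnecessary for Golgi localization under these conditions.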